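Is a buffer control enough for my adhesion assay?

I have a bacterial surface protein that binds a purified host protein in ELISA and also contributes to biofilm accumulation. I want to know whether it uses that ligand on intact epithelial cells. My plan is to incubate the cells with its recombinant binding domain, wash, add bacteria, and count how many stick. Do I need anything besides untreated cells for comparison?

Yes, and above all you need another blocker. A role in biofilm accumulation hints that your protein binds itself. Once on the cells, its domain could hide the ligand yet offer bacteria a new foothold. You might get clumps and no drop in numbers, even with no zinc added.

Make a different adhesin that binds the same ligand your main competitor. Split each donor's cells between that, your own domain, a related nonbinding domain, and buffer. Try 6 µM protein for 40 minutes at room temperature, wash, then give the bacteria an hour at 37 °C. Use a strain without redundant adhesins, plus an adhesin-negative control.

Score at least ten cells per treatment, blinded, from three or more donors. Report 100 × treated mean / buffer mean for each donor, together with the proportion of bacteria in aggregates.

If the competitor inhibits and the nonbinder doesn't, that supports shared ligands, even when your own domain gives only clumps. The foothold explanation is unproven, so check whether your immobilised domain selectively captures adhesin-positive bacteria.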